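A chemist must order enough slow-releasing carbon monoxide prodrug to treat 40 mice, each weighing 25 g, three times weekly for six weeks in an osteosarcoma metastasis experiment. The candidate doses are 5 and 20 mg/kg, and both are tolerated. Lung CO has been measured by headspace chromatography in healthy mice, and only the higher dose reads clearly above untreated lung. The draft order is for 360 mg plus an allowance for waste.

1. What does the order assume?

It assumes that a working dose must raise lung CO. Endogenous CO can mask an effective addition, so 5 mg/kg remains a candidate.

2. What should settle the dose?

Pilot both doses in tumor-bearing mice against matched CO-depleted product, imaging weekly. Choose the lowest tolerated dose that meaningfully slows growth, with the 95% interval for the slope difference below zero.

3. How much should be ordered?

Wait for the pilot, then calculate 40 × 0.025 kg × 18 injections × dose. If 5 mg/kg qualifies, order 90 mg plus waste.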